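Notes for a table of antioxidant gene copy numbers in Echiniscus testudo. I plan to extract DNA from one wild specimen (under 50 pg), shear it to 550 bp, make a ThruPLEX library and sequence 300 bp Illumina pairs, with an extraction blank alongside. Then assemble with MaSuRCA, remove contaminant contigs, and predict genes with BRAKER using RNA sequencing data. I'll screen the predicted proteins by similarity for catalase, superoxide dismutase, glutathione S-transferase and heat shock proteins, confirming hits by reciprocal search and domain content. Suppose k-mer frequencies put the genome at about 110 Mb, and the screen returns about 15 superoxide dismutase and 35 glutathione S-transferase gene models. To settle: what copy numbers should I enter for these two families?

If I follow one superoxide dismutase locus out of the animal, it starts as at most a few hundred molecules, since a 110 Mb genome weighs roughly 0.11 pg. Some are lost in transfers, and the survivors are sheared away from their neighbours and unevenly amplified. That is probably enough to detect the gene, but it favours short contigs, so one gene may become two partial models.

The locus also arrives as different alleles. This animal is wild, and the species is largely parthenogenetic, so those alleles may have diverged considerably. MaSuRCA can assemble them separately, and BRAKER will annotate each. Both would pass reciprocal searches and domain checks, and both would attract RNA reads. Expansion of these families is plausible, but retained alleles alone could inflate my counts as much as twofold, and nothing in my plan removes them.

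So I shouldn't enter 15 and 35 as copy numbers. They are provisional gene model counts, probably too high. I'll compare assembly length with 110 Mb, check duplication of normally single-copy genes, and keep one isoform per locus. Then I'll merge fragments and collapse near-identical models with matching flanks and roughly half the single-copy read depth. The remaining distinct loci go in the table, and their number can't be known until I've done that.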